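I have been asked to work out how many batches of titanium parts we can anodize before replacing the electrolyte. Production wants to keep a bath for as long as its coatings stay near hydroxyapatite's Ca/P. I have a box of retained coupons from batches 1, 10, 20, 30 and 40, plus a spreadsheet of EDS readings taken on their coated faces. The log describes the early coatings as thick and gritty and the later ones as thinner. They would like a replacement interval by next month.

What catches my eye is that thickness changes with bath age, while every reading was taken from above. Rough coatings measured that way can come out as much as about 0.5 higher in Ca/P than in section, and the difference won't be constant along this series. A good early batch could look too calcium-rich while an exhausted bath looks on target. I can't subtract a fixed offset, so I need a flat surface and control over depth before setting any interval.

While the coupons are whole, I'll get thin-film diffraction and fill any gaps in the face-on spectra. No batch gets ruled out yet. Next I'll cut square to the coating, mount in conductive resin, grind, and finish with diamond and then colloidal silica. I need images to measure the layers and make sure I haven't broken off the very edge I care about.

For each batch I'll run three lines at minimum, from the metal outward, on separate coupons if there are enough. I'll use 12 kV and 5,000–10,000×, with roughly three points per micrometer on thick coatings and ten on thin ones. Those points overlap, so I mustn't count them as repeats.

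The outer layer starts where titanium fades and calcium and phosphorus flatten, and it ends where those two sink into resin. From that end I'll average inward for 2 µm, skipping holes and resin and stopping early if I meet the inner layer. If late coatings are only about 1 µm thick, I'll use 0.5 µm and flag the mixed signal. Each line gives one ratio, mean atomic percent Ca over mean atomic percent P. I'll plot batch means and spreads against bath age.

This approach is only lightly tested, so I'll recommend the last batch that stays near 1.67 and also shows hydroxyapatite by diffraction. Infrared will tell me whether carbonate could explain high values. The spreadsheet readings go in the report too, since wet polishing might strip soluble calcium.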